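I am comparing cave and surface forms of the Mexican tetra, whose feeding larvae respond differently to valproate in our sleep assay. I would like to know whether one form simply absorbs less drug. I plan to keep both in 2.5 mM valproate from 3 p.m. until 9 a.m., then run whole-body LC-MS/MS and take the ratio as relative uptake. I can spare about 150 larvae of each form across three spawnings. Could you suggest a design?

Spread those larvae across time, because a morning ratio cannot distinguish poor absorption from a later loss. Once the liver and kidneys function, drug levels can rise and then sink even though the bath is unchanged. Zebrafish larvae may hold around threefold less valproate after a night than after an hour. This is not seen consistently across laboratories, so establish the shape in each tetra form.

From each spawning, take six larvae per form at 5 minutes, half an hour, and 1, 3, 8 and 18 hours. Dip and immediately wash another six to estimate surface carryover. That uses 126 per form. Give all pools the same 15-second wash in 1% bovine serum albumin, and weigh them.

Prepare for tissue levels of only tens of micromolar, with matrix standards covering the equivalent of 2.5–250 µM. Compare the early rise to judge absorption, then compare later levels with sleep scored at matching times. Should either curve turn downward, check the remaining bath, its pH and metabolites. Score health too, since toxic immobility can resemble sleep.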